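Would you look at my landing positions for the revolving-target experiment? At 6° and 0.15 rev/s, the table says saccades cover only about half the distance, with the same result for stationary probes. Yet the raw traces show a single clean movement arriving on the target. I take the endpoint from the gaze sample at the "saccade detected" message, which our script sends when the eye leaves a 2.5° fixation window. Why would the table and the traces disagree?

Your table is almost certainly recording the eye in mid-flight. The "saccade detected" message is sent when gaze crosses the 2.5° boundary, and a 6° saccade is then near peak speed, roughly 300°/s. Add a couple of milliseconds of delay and the sample sits at about 3°, or half the distance. That also explains why stationary probes give the same result, so I would trust the traces.

To confirm it, mark the message time on ten raw traces of gaze distance from fixation. It should fall on the steep rise, well before the plateau, and the position there should match your table.

You can recover the landings from the existing data. Use the message only to identify the right saccade, then take the endpoint from the tracker's own saccade end event. Alternatively, search forward in the lightly smoothed trace until speed stays below about 30°/s for 10 ms. Your target moves at only 5.7°/s, so pursuit will not trouble that threshold. If the trace wobbles on landing, take the median position from about 20 to 40 ms after offset, keeping clear of any corrective saccade.

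Compare each endpoint with the target's position at that same moment, and separate radial error from error along the path. The target travels about 0.2° during the saccade, which matters if you are measuring a small lead or lag. Stationary probes should now give amplitudes of about 90 to 100% of the target distance. If they still come out near half, check that the table and plots use the same conversion from pixels to degrees.

Recompute latencies from the true saccade onset too, since the message arrives some 15 to 20 ms after it. Before the next session, check whether that sample also drives feedback or trial acceptance, because good trials may have been rejected. The boundary crossing is still fine for triggering display changes during the saccade.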